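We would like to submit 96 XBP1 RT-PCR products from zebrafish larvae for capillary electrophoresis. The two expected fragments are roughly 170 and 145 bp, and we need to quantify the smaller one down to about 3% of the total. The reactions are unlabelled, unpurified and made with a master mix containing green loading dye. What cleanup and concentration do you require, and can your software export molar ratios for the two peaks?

Please clean up the products and submit them for a native dsDNA run with intercalating dye, such as on a Fragment Analyzer, which needs no label and should readily separate 145 from 170 bp. Salts affect injection, and loading dye can interfere with detection. Use magnetic beads at 1.8 volumes, since lower ratios can preferentially lose the smaller fragment, and elute in 20 µL of low-EDTA TE. A cleanup plate rated down to 100 bp also works.

Aim for at least 10 µL at 20 to 30 ng/µL, measured fluorometrically, in a sealed PCR plate. That puts a 3% peak at roughly 0.5 to 1 ng/µL. Weaker samples may need a high-sensitivity kit, and some kits use one well for the ladder, so confirm the layout before shipping.

Peak molarities can be exported to a spreadsheet, where the spliced fraction is the 145 bp molarity divided by the sum of both. If you start from mass, divide each value by fragment length first.

Send a few pilot samples, including untreated and tunicamycin-treated larvae and ideally a known 3% mixture, to confirm the quantification limit. Watch for a slower third peak, usually a heteroduplex of the two products. Assign half of it to each form, or reduce it by diluting the PCR tenfold into fresh mix and running three more cycles.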